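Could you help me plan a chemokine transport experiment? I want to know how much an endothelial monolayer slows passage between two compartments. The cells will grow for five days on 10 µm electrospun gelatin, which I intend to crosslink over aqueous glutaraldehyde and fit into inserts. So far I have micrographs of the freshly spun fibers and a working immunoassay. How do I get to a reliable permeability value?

Secure open pores first, because humid vapor can fuse gelatin into a barrier that masks your monolayer's contribution. Deposit your gelatin onto roughly 175 µm of electrospun polyvinylpyrrolidone (PVP), then hold the stack over 25% glutaraldehyde for 90 minutes, sealed inside a fume hood. The PVP becomes a film, apparently taking up water, yet leaves the gelatin fibers distinct and unthickened. Let it support mounting, then soak it off, quench with glycine and wash. The size of this benefit is unknown, so compare micrographs with gelatin treated alone. Finally, measure seeded and cell-free inserts: 1/P(cells) = 1/P(seeded) − 1/P(cell-free).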